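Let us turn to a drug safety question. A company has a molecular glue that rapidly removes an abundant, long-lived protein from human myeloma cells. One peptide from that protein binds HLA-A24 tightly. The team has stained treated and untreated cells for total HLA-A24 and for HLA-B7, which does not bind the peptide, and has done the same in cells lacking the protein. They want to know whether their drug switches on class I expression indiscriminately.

You might demand that A24 stay flat. But class I molecules can be waiting for suitable peptides, and one plentiful source can send more of them to the surface. So compare drug with vehicle for each allotype in each line. A24 rising alone, only where the protein exists, points to peptide supply. A rise in cells lacking the protein reveals an antigen-independent effect. Never divide an epitope signal by that A24 total, or you may cancel real induction. The evidence here is limited and comes from mouse cells, so measure the rise before assuming it.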